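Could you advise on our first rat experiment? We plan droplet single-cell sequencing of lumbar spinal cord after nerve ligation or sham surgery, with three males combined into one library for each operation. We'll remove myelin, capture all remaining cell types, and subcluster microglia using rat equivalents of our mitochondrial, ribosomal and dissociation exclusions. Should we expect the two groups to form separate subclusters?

They may, though your design allows two reasons for it. When every member of a group goes through one reaction, the members share that reaction's errors as well as their biology. Distances between groups then include both, and the algorithm can't tell them apart.

Ligation may well change microglia, but genes peculiar to either library could widen the gap, or split cells that never responded. You would then overcount the injury states.

In mouse 10x data, Cmss1 and Cdk8 can do this, rising across the cell types of one library and slipping past standard filters. There they belong on the exclusion list with Gm42418 and Malat1. The suggested cause, misassignment of ribosomal RNA reads, is unproven and would depend on the genome and annotation. In rat, I therefore only suspect a similar problem, and the genes could be different.

Let your own data supply the names. Before isolating microglia, calculate the fold change between libraries in every major cell type, and flag whatever exceeds twofold in a common direction. Leave an organised inflammatory response alone, since surgery could produce one. Treat scattered, unrelated genes as suspects, and look specifically at Cmss1, Cdk8 and Malat1 if they are annotated. Withhold the suspects from the variable features, keep their counts, and compare the clustering before and after. A real injury state should hold together with coherent markers.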